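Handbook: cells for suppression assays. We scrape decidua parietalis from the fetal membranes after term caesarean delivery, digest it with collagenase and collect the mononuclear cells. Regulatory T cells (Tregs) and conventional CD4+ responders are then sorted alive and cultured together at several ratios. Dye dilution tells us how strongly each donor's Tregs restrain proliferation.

1. Within live CD4+ T cells, collect Tregs as CD25-high CD26-low, whatever their CD127 level. Some decidual Tregs express CD127, so the familiar CD127-low gate would leave them out of the assay. CD26 separates the lineages better here.
2. Collect responders as CD25-low/intermediate, leaving a gap below the Tregs to limit mixing. Exclude nothing on CD127, PD-1 or TIGIT. PD-1-high FOXP3-negative cells are probably conventional effectors, and removing them favours resting responders.
3. Surface-stain an identically digested aliquot, then fix and stain for FOXP3 and Helios to locate Tregs. Divide the gated double-positive count by all gated cells for purity, and by all double-positive CD4+ cells for recovery. Purity alone hides losses.
4. Compare both values for CD26 and CD127 gates across several donors, because evidence is limited and laboratories report mixed results.
5. Restain samples of both sorted fractions and include responder-only wells. The sort is an enrichment, and suppression by these cells remains unproven.
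6. For blood controls, retain CD25-high CD127-low Tregs and CD25-low CD127-positive responders, since CD127 works well there.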